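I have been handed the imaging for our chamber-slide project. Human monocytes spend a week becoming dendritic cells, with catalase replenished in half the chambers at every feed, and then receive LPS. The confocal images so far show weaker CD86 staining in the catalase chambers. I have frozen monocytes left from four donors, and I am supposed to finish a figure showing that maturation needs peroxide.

I can't write that caption yet. A week gives these cells time to adapt, and their internal oxidant signal can rise while catalase lowers peroxide outside, apparently because they produce more. Weak CD86 could reflect excess oxidant.

I need both compartments from the same chambers, early and at the end. I'll assay the medium with Amplex UltraRed and peroxidase, then image CellROX at fixed settings. For each donor, I'll subtract each arm's unstained background from its median cell intensity and divide treated by untreated. Brighter cells won't mean the enzyme failed if medium peroxide is down.

The deciding experiment crosses catalase or no catalase with vehicle, MitoQ or DPI. I'll titrate around 20 nM MitoQ and 10 µM DPI for a lower signal in viable cells. If CD86 recovers, increased intracellular oxidants are implicated. If the compounds copy or deepen catalase's effect, oxidant loss fits better.

The evidence for this adaptation is thin, so my own chambers must settle the direction. CellROX can't identify H₂O₂, so I'll label the axis "intracellular oxidant signal."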